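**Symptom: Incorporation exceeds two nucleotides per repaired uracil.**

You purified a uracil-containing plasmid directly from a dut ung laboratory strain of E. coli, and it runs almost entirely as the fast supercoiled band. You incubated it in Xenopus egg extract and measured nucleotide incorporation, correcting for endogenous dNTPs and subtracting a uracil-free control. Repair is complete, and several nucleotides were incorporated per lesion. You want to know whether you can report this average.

**Assessment:** Starting topology causes trouble when a substrate is closed by ligase in vitro, because the resulting relaxed circles can hide long patches in egg extract. Your plasmid came from bacteria already negatively supercoiled and was never religated, so that problem does not apply. An average above two nucleotides is plausible on such DNA.

**Action:** Proceed without gyrase treatment. Divide the corrected moles of nucleotide incorporated by the moles of uracil repaired. Report this as the mean patch length for your supercoiled plasmid at the extract concentration you used.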